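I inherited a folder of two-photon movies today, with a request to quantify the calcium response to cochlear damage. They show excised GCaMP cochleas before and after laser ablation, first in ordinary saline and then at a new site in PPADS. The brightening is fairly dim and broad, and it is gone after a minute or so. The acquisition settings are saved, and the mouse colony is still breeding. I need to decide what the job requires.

Normally I would calculate ΔF/F₀ and take recovery plus drug sensitivity as confirmation of calcium, but cochlear tissue containing no indicator can pass both tests. Its own brightening after injury runs for about as long and also drops with PPADS. Subtracting a quiet background region won't remove something that appears locally with the lesion.

So my first request is for GCaMP-negative littermates. I want several, since one blank recording could easily miss an intermittent signal. I'll copy the saved power and gain, match age, turn, depth and lesion size, and run the same saline-then-PPADS sequence. Saline-only pairs in both genotypes will cover order effects. The evidence for this signal is limited, and I have no trustworthy amplitude to borrow.

For analysis, I'll take F₀ from the 30 seconds before ablation and compare F − F₀ between genotypes, because dividing by a nearly dark baseline would exaggerate the negatives. GFP staining will tell me which cells express the sensor. I'll write "calcium" only if the signal follows those cells, clearly exceeds the negatives and falls further with PPADS than theirs does.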